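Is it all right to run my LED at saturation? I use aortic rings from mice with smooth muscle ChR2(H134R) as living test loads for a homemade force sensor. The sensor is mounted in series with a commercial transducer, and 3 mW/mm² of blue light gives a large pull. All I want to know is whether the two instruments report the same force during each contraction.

Yes, go ahead. Bright light causes trouble when contraction is used to judge L-type channel block, because calcium apparently enters through ChR2 and keeps force high despite the blocker. It can alkalinize the cells too. Such assays need light dim enough for nifedipine to abolish the response.

You only need force, and both instruments feel the same pull whatever route the calcium took. Keep your setting, zero both sensors, and record them simultaneously through contraction and relaxation. Then plot their difference against their mean to look for offset or scaling errors.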